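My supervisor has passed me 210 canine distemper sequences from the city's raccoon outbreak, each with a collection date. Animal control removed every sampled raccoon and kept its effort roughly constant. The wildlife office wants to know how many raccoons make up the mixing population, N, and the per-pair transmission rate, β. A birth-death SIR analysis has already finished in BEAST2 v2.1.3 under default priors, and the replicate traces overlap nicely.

Overlapping traces don't establish accuracy. N could still be roughly fivefold too large and β tenfold too small. I want a second estimate from approximate Bayesian computation with a tree-shape kernel, which is generally stronger on those two, though weaker than BEAST2 on removal and sampling.

After rooting and time-scaling a bifurcating maximum-likelihood tree, I'll compare it against ten simulations per proposal, each randomly cut to 210 tips. Every tree gets ladderized and its branches divided by their mean.

For each cross-tree pair of internal nodes, I'll compute Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright), using zero for tips or mismatched children; d² adds up squared child-branch differences. Summing gives K, and averaging K(A,B)/√[K(A,A)K(B,B)] gives k.

Given uniform priors and symmetric proposals, my acceptance probability is min(1, exp[2(k_new − k_old)/τ]), with τ = 0.01 + 0.01·exp(−0.0025t) over 10,000 steps t.

If BEAST2 gives higher N and lower β but similar βN, I'll suspect the bias. Because the evidence is thin and conflicting, I'll also run both pipelines on comparable simulated alignments.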